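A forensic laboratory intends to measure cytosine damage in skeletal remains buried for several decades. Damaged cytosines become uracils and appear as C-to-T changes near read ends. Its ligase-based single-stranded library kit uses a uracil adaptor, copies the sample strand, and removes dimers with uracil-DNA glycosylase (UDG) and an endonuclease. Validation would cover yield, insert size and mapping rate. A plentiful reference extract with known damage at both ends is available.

**1. What could this validation miss?**

It could miss the loss of the damage being measured. In ancient DNA libraries made by TACS-TOPO, a topoisomerase-based protocol, a uracil adaptor with UDG and the endonuclease APE 1 erases 3′ C-to-T. All three validation measures look normal, as does 5′ damage. That finding may or may not carry over to this kit and these remains, but if it does, damage would be understated.

**2. How can the laboratory find out?**

Make one library from the reference extract and separate it into two tubes right before digestion. Digest just one. Sequence each at low depth, chart substitutions from the 5′ and 3′ ends, and compare yields.

**3. What should follow from each outcome?**

Loss confined to the digested tube means dropping the enzymes. First try an adaptor with dSpacer, a stable base-free residue, replacing uracil, and look for dimers on a gel. Loss in both calls for inspecting read trimming and comparing a dSpacer library. With equally preserved damage and similar yields, adopt the kit unchanged.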